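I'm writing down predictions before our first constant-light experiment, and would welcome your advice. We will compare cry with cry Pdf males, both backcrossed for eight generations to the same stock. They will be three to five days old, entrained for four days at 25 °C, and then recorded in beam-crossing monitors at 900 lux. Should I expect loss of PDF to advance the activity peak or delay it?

Genetic background would be most people's first concern, but your backcrossing largely deals with that. What catches my eye is that you want a statement about a gene from a single point on an environmental scale. Removing a gene can make a trait responsive to a condition that hardly affected it before. The result then describes gene and condition together, and nothing in the controls warns you of it.

In your case the scale is brightness, since flies without CRY still have working eyes. At 900 lux, expect the controls to peak roughly fourteen hours after projected lights-on, and the double mutants several hours before them. The evidence is limited and stocks differ, so don't count on exact times. It would be natural to call that an advance caused by PDF loss. Yet near 30 lux, the controls stay about where they were, and the double mutants peak several hours after them. The mechanism has not been worked out.

Your prediction should thus be "earlier at 900 lux, and probably later in dim light". To test it, record about 30 flies of each genotype at roughly 30, 300 and 1,000 lux. Measure at the tubes, note the lamp type, and keep temperature and entrainment the same. Take each fly's fitted peak on day two, because the mutant rhythm soon fades. Continue for nine days and report period and rhythmicity too, as the mutants' period of about 23 hours is shorter than that of the controls and even an early phase includes some drift. Repeat the series, and reserve the unqualified word "advance" for a difference that keeps its sign at every intensity.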